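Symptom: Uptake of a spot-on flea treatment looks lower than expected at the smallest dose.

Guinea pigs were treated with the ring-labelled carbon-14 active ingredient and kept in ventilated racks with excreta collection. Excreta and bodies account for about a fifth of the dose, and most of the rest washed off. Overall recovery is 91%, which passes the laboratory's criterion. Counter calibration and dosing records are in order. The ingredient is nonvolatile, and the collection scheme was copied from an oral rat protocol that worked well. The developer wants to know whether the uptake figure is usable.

Likely cause: Results like these can arise when an animal absorbs a compound, oxidises the labelled carbon and breathes it into the room. Recovery still passes because the wash dominates it. Here the missing 9% is nearly half as large as the measured uptake.

A scheme that suits rats can fail in another species, even with a nonvolatile, ring-labelled substance. At low skin doses, exhalation may take around a quarter of what was absorbed. That estimate is poorly established and may not apply to guinea pigs, so test it directly.

Existing data: Describe the figure as a minimum that may substantially understate uptake. Do not assign the whole deficit to CO₂. Do not adjust or cap it with rat results or even oral guinea pig results.

Remedy:

1. Rerun the treatment, including the smallest dose, with one animal per sealed, flow-through glass chamber. Keep urine and feces apart and prevent grooming of the site.
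2. Connect the outlet to a pair of isopropanol traps followed by a pair of 1 N NaOH traps, all standing in ice. They catch organics and CO₂, respectively.
3. Fit fresh traps at 4, 8, 12 and 24 hours, then every day to termination. Count every trap by itself. Breakthrough into a backup calls for more frequent changes.
4. Obtain uptake by adding CO₂ and exhaled volatiles to urine, cage rinse, feces, gut contents, tissues and remaining carcass. Give washed site skin its own line as potentially absorbable.

Confirming the fix: Recovery should be 90–110%, with a gap that is small beside uptake. Run a dosed, unoccupied chamber to test for evaporation. Check that the alkali counts precipitate as barium carbonate, and compare their share of the dose with the radiochemical impurity level.

Prevention: Retain traps for each new species and route until a matching, full-duration pilot shows negligible exhalation.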